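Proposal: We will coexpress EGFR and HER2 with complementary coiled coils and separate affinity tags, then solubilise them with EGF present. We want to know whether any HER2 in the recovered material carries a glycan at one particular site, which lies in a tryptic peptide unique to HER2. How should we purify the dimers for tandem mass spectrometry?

Review: Any fraction collected by size may combine related species, inflating the apparent amount of the desired one. Reverse transcriptase products copied from different templates, for example, can share a gel band and all be scored as intended. Similarly, EGF-driven EGFR homodimers can accompany EGFR/HER2 through even a double affinity purification.

That misleads when a signal both species produce is assigned to one. Your question is whether a HER2-specific glycopeptide exists, and EGFR homodimers cannot supply that peptide, however abundant they are.

Use the standard route. Capture through each tag in turn, gel filter, and pool the dimer peak. Digest it with trypsin and identify the glycopeptide from its fragment spectra.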